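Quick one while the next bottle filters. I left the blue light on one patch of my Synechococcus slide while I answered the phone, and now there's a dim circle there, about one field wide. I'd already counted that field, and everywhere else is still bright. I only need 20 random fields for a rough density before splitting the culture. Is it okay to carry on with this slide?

Yes, carry on. The light has bleached the pigments in that one patch, and since you counted it beforehand, that count stands.

Take your remaining fields from across the filter, staying a field or two clear of the circle, and move the stage without looking so you don't favour bright spots. Twenty fields totalling around 200 to 400 cells is plenty for splitting a culture. Just close the shutter whenever you step away.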